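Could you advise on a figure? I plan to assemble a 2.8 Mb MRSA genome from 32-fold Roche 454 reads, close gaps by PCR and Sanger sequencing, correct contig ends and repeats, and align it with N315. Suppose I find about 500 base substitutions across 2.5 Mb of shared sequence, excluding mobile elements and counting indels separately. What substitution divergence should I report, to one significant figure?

The quantity being measured is the fraction of aligned positions at which the finished consensus differs from N315. The denominator is therefore the 2.5 Mb compared, rather than the whole 2.8 Mb genome, and 500 divided by 2,500,000 gives 0.0002 substitutions per site.

An alignment cannot distinguish a real substitution from a wrong consensus base, so sequencing error could inflate this small count. To change the answer at one significant figure, the true count would have to fall below 375, meaning that more than 125 calls were false, or about one per 20,000 aligned bases. The characteristic 454 error, however, is a misjudged homopolymer length, which produces an indel and is counted separately here. Substitution errors in individual reads are much less common and are mostly outvoted at 32-fold coverage. As a rough estimate, a residual rate of one per 100,000 to one per million bases would contribute between a few and 25 false calls. If the two strains were really identical, the comparison should therefore show perhaps tens of substitutions, even allowing for some errors in the reference, and would fall well short of 500. Removing 25 calls still leaves 0.019%.

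Collapsed repeats and poorly covered contig ends could create clusters of false differences that depth alone would not remove. Those are the regions addressed by the planned corrections and Sanger finishing, and excluding mobile elements removes many of the remaining troublesome copies. They are unlikely to supply a quarter of the total. Repeated substitution at the same site, which would hide differences, is negligible at this divergence.

The figure to report is 0.02% substitution divergence, or 2 × 10⁻⁴ substitutions per site, across 2.5 Mb of shared sequence, excluding mobile elements and indels. That is about one substitution every 5 kb.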